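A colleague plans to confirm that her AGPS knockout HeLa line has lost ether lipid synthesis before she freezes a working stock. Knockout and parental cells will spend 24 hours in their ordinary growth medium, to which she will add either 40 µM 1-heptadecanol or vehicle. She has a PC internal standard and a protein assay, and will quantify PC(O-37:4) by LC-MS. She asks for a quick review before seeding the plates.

The plan is sound, and the single marker will answer her question.

Relying on PC becomes a problem when an experiment includes extra fatty acid or attempts a rescue. Palmitate, for instance, strongly reduces labeled ether PC in wild-type HeLa cells while having only a small effect on labeled ether PE. In HSD17B4 knockouts it restores nearly all PE labeling and leaves PC labeling as it was. Such experiments need PE(O-39:7) and PC(O-37:4) reported individually, since PC cannot by itself show that the pathway is inhibited or that a rescue has failed.

Her cultures receive only label or vehicle, and she is putting nothing back into the knockout. AGPS forms the ether bond, and its loss abolishes labeling of both classes. Measuring PE would lead her to the same conclusion.

She can proceed as follows:

1. Seed replicate cultures of both lines, with labeled and vehicle dishes for each.
2. Incubate for 24 hours with 40 µM heptadecanol or the matching amount of vehicle.
3. Wash and harvest the cells, reserve a portion for the protein assay, and extract the lipids with the PC internal standard present.
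4. Measure PC(O-37:4), dividing its peak area by that of the standard and by the amount of protein.
5. Subtract each line's vehicle value from its labeled value, so that signal present without heptadecanol is not counted as new synthesis.
6. Compare the corrected values for knockout and parental cells, showing the replicates.

The parental cultures show that the label was incorporated and that the instrument can detect the product. If they give clear labeling while the knockout stays around its vehicle background, she should record the loss of synthesis as confirmed and freeze the stock.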